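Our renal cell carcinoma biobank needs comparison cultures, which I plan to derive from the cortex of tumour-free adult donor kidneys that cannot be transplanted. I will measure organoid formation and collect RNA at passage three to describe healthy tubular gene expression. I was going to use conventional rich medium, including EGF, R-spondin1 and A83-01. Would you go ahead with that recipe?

Yes, I would. R-spondin1 and A83-01 become a concern when you derive lines from common adult renal carcinomas, because those tumours can do without them and contaminating normal cells benefit. Your kidneys contain no tumour, and normal epithelium is exactly what you want. Dropping either ingredient would just reduce its growth.

Digest the cortex, embed the cells and feed them your full recipe, with EGF, R-spondin1 and A83-01, from the first plating through to RNA collection at passage three.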